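A microbiologist would naturally take strong ultraviolet absorbance from boiled spores to mean plenty of dipicolinic acid, a compound that helps them resist heat. Yet mutants with almost none can read high, because some unidentified substance absorbs at the same wavelength.

Likewise, red light from cells infected with fluorescent parasites is taken to measure parasite survival. Some flavonols under test as drugs add light of their own, probably from compound held in the cells, and so seem less potent than they are. Each assay gives its target credit for another material's signal.

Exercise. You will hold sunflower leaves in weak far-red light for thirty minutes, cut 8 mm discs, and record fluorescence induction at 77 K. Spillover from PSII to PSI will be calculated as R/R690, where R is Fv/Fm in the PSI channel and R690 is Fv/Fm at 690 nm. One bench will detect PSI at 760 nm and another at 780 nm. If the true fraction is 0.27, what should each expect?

Solution. The calculation treats each channel as having one occupant, so any other will be mistaken for it. Direct PSII emission takes the place of the unknown absorber or the flavonol. Being far more variable than PSI emission, it raises R. If its share of Fm is γ, the apparent fraction is γ + 0.27(1 − γ). At 760 nm, γ is roughly 0.15, so expect about 0.38.

The 780 nm bench should get a higher value still. This follows from a particular property of leaves: PSII's gently sloping tail continues where the PSI band has fallen away. R therefore passes through a minimum near 750 nm.

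Both benches should first map R every 10 nm from 730 to 780 nm and move to that minimum. Having no equivalent of uninfected cells as a blank, they must fit the remainder. Record the Fm spectrum, set γ = (a + bλ)/Fm, and fit R = γR690 + (1 − γ)RI for a, b and the pure PSI value RI. Report (R/R690 − γ)/(1 − γ).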